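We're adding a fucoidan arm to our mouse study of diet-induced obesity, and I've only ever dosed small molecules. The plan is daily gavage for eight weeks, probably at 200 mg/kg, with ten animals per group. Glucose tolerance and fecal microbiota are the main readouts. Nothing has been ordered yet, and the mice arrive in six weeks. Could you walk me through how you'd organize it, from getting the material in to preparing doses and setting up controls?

Order one lot now, about 10 g per treated group, because fucoidan varies greatly between batches. Verify it while there's time to replace it, since powder sold as fucoidan can contain little or none despite a plausible molecular weight.

- Get independent sugar and sulfur analyses of that lot, and replace it if fucose or sulfate is lacking.
- Get the species, molecular weight, and endotoxin and iodine content. Check mannitol, laminarin and alginate too, since all can shift microbiota.
- Prepare 20 mg/mL in sterile water, correcting for moisture, and give 10 mL/kg, adjusted to weekly weights. Test solubility beforehand and freeze daily aliquots.
- Gavage high-fat and matched low-fat controls with water. Add inulin if you want a fiber comparison.
- Randomize by cage, with four or five cages per group, because cagemates share microbiota.
- Collect feces at baseline and weeks four and eight, and record food intake. Test glucose tolerance in week seven after a six-hour fast, before that day's dose.

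Get the ethics amendment submitted this week.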